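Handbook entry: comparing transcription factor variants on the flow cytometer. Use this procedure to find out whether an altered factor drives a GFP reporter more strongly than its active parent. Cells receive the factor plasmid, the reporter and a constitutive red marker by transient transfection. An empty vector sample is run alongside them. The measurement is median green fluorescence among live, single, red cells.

1. Sample at about 9 hours and again later. By 24 hours, both overexpressed factors may saturate the reporter and appear equal. This timing is tentative, and GFP maturation may delay the usable window.
2. Alternatively, titrate factor plasmid twofold from about 6 ng per 24-well culture, holding total DNA steady. One small reduction may not escape saturation.
3. Compare fold induction over empty vector only where both signals are clearly positive and still growing, because a plateau hides potency differences.
4. Blot matching samples, since unequal abundance also changes the ratio.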